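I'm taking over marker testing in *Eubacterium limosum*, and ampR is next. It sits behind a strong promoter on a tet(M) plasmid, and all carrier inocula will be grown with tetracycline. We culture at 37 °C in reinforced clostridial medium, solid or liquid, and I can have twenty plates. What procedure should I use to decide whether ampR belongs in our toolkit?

Plasmid loss before the test is the obvious fear, but tetracycline in the inocula takes care of it.

The harder matter is letting a small screen speak for a gene as a whole. Whatever drug and format I choose, a failure will describe only that choice, since even close analogues needn't behave alike. Were I to follow the gene's name and spend everything on ampicillin plates, I'd see no benefit and exclude it wrongly.

In this host ampR fails there but succeeds with carbenicillin, or with ampicillin in broth up to about 5 µg/ml. The difference is unexplained. The carbenicillin window on agar is only about 15–25 µg/ml, so I need close spacing to locate it in our hands.

Six plates will carry carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, and three will carry ampicillin at 0.5, 1 and 5, each divided between carrier and wild type. Both drugs also get a broth titration. I'll save the other plates for refining the window and for selecting new transformants, initially at 20–25 µg/ml carbenicillin, with a no-DNA control and colony PCR.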